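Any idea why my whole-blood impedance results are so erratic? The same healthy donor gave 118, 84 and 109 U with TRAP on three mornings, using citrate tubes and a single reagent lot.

Much of that is probably ordinary variation. Your results average 104 U with a coefficient of variation of about 17%, which is not surprising across separate days, and three values cannot establish that 84 is an outlier.

These are the avoidable contributors I would check, likeliest first.

- The delay after collection may differ. Responses in citrate drift, so keep tubes at room temperature and start at a fixed time, such as 30 minutes. If your diluent contains calcium, check whether the 84 was run within minutes of the draw, when TRAP can read low. Plain saline appears to avoid that early dip if you cannot wait.
- The draw or mixing may vary. Use a discard tube, fill to the mark, and invert gently before every aliquot because blood settles quickly.
- TRAP handling can differ within one lot. Freeze single-use aliquots, deliver the agonist right into the sample, and always use the same prewarmed diluent.
- The donor may vary, so standardise breakfast, caffeine and exercise, and get a platelet count.

The quickest check is to run four or five cells together from one tube. If they agree within about 10%, your technique is fine and the spread comes from the donor or sample. If not, check the pipette, stir bars and agreement between electrode pairs, and see whether one channel is responsible.

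If you need tighter results, try hirudin tubes and compare treatments with a control from the same draw.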